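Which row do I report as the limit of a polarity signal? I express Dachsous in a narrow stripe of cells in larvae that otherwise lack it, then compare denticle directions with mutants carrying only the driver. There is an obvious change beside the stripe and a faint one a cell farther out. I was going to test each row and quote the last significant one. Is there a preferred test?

No test on those two groups will settle it, because distant rows can shift even where signalling is impossible, making one cell look like two. Drive the same construct in ft− larvae, which lack its binding partner. Raise driver-only ft− larvae too, since the two mutants start from different polarities. For each row, subtract the construct's effect in ft− from its effect in ds−, with a confidence interval across larvae. Count a row only if the remainder points toward the stripe and the intervening cells also respond. This assumes both mutants suffer similar nonspecific effects.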